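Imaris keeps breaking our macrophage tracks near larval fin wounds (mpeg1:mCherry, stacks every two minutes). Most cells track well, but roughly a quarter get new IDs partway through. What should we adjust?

My best bet is that your fastest cells outrun the linking distance. Macrophages can cover 10 to 20 µm in two minutes, so try Autoregressive Motion with Max Distance around 20 to 25 µm and Max Gap Size 2. Going much higher encourages swaps.

Step through five broken tracks first. If the spot persists but changes ID, linking is the problem. If it vanishes, lower the Quality threshold and check that the cell hasn't left the stack. If one stretched cell gets two spots, increase the estimated diameter to about 12 to 15 µm, with a larger Z diameter.

Cells merging at the wound usually need joining by hand, which you should do before filtering by track duration. Next time, imaging every 60 seconds will make linking easier. If the troublesome cells are consistently fast and round, cross to mpx:GFP and exclude uniformly double-positive cells, since mpeg1:mCherry (gl23) can also label some neutrophils.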